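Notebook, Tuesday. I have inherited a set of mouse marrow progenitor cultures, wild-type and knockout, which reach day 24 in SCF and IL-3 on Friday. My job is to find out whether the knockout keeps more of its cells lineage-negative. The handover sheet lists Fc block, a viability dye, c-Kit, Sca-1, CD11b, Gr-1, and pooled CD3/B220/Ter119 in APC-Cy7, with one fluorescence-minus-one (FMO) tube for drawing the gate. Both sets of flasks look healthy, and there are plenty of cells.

A quick FMO gate would undercount lineage-negative cells and report lymphoid or erythroid cells that aren't there. By day 24 these flasks are probably mostly mast cells, which can bind antibodies nonspecifically despite Fc block and form a dim smear. The FMO lacks those antibodies, so it misses the smear. If one genotype makes more mast cells, I could mistake that for differentiation into other lineages.

What I need most is an extra tube per genotype containing the whole panel, with each lineage antibody swapped for a control of matching isotype, fluorochrome, and concentration. My boundary goes above its smear, perhaps at the 99.5th percentile. That figure isn't validated, so I'll check that fresh marrow positives still clear it.

I'll also add heparin with the Fc block in the full stain, FMO, and isotype tubes. Tomorrow I'll find the lowest dose that brings the isotype near the FMO without dimming real positives. One heparin-free isotype tube will show what it removes.

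Finally, mast cells can pass for c-Kit+Sca-1+ progenitors, so I'll add FcεRIα and report lineage-negative cells with and without it separately.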